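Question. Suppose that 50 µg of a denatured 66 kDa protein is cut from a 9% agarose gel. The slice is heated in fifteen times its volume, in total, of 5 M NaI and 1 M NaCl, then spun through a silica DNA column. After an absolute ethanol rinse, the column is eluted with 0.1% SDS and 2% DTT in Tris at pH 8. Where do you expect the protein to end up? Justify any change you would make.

Model answer. The obvious worry is that so dense a gel will spoil recovery, but the dilution leaves 0.6% agarose, which works well.

More significant is the order of events, in which the sample is heated unprotected, then adsorbed, and only then treated. A purification on a surface needs both attachment and detachment. If the sample changes before it attaches, it may be held too firmly, and a treatment applied at the end need not undo the change.

In this case the salts give good binding, so little protein should appear in the flow-through, and absolute ethanol should leave it in place. Yet the eluate will be weak. Much of the protein apparently remains on the silica, possibly as aggregates crosslinked by oxidation during heating. Anyone judging the eluate alone might wrongly decide that these columns cannot bind protein.

The main loss is at elution, but the effective intervention comes before melting. Even 2% DTT in the eluent is insufficient, a fact that has to be learned from experience with this system. Keep both salts as they are, add fresh DTT or β-mercaptoethanol to about 1% before any heat is applied, and warm only until the slice dissolves. The flow-through should look much the same, while the eluate should hold substantially more protein.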